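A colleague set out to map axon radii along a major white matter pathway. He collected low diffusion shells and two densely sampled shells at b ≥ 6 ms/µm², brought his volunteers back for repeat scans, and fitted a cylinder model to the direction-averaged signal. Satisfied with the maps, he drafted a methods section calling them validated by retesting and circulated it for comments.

The draft establishes precision at most, because a wrong model can return the same answer at every visit. His shells already hold a stronger test. If the signal comes from one axonal compartment, radii from the spherical mean (SM) and spherical variance (SV) must coincide. The revision should center on that comparison.

He should begin by excluding crossing or strongly dispersed fibers, where SV collapses. Extracellular signal must be negligible, and the pulse duration δ must greatly exceed r²/D₀, with D₀ about 2.5 µm²/ms.

A Rician-likelihood spherical harmonic fit up to sixth order gives SM and SV for each shell, as the order-zero and order-two norms over the unweighted signal. These need pooling within segments to an SNR of roughly 100 or more. Noise exaggerates small SV values, so he should simulate how much disagreement his own noise creates.

After obtaining axonal parallel diffusivity D∥ from a standard-model fit at b ≤ 6, he should evaluate the following for b₁ < b₂, once with each definition of y:

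y = √b·SM, or y = b^(3/2)·SV/(2bD∥ − 3)

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀)

G is the gradient amplitude and γ the gyromagnetic ratio.

He should then test paired differences segment by segment and calculate, per volunteer, Lin's concordance between profiles and its accuracy coefficient (concordance divided by Pearson correlation). The estimators should show no consistent offset and agree nearly as well as repeat scans do.

Any discrepancy should be examined against dispersion and across plausible D∥ and D₀. D∥ has the most leverage, but forcing agreement with a value far outside 2.0–2.6 µm²/ms resolves nothing.

If the discrepancy remains, he should publish both as effective MR radii. Switching to SV removes somas but retains thick glial processes, which can inflate both radii, ordinarily SM more. Glia would be only a candidate cause, given their uncertain relaxation and exchange, and agreement would not prove axonal specificity.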